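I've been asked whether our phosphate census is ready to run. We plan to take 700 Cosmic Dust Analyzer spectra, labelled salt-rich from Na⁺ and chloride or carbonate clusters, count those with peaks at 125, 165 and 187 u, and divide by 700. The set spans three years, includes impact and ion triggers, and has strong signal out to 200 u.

Most people would worry about losing the heavy peaks in noise, but the strong signal there answers that. I'm more bothered by inheriting a label based on what ordinary members look like. Its mistakes will pile up in whichever group looks different. Requiring the marker gephyrin to count inhibitory synapses does this, shortchanging cell bodies, where real synapses more often lack detectable amounts.

What could my grains lack? Spectra triggered by Na⁺ have no Na⁺ line, which leaves the clusters, and phosphate grains don't make those. So they probably lose the label while chloride and carbonate grains keep it, and I'd understate phosphate nearly threefold, though few events support that figure.

I'll amend the plan and tabulate subtype against trigger first. With about 36% impact-triggered, the chance of all k phosphate spectra landing there is 0.36^k. If the association is strong, I'll take both count and total from impact-triggered spectra alone, keeping the original fraction as a low estimate.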